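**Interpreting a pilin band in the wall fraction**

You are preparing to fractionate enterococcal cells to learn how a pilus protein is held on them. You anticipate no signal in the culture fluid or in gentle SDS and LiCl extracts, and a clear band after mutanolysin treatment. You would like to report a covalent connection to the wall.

**Problem:** This profile can occur even in enterococci lacking every sortase, so it cannot demonstrate the connection.

**Action:** Fractionate the wild type in parallel with a strain missing both housekeeping and pilus sortases. Blot their medium, washes and digests together, using equal cell equivalents.

**Conclusion:** Redistribution into the mutant's medium or washes supports sortase-dependent anchoring, even if its digest still gives a substantial band. When the two profiles match, limit your report to tight cell association with release by wall digestion.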